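A hasty reader takes a strongly supported group on a protein tree as proof of kinship. Its members may have little in common except slow evolution. Rapidly changing lineages probably attract one another in the analysis, leaving the sluggish ones united by ancestral features.

Yeast screens invite a similar slip. Cells that enlarge more before committing to division seem to have waited longer, although they may simply have grown faster for the same time. In each case, a bystander trait contributes to the number and is read as the finding.

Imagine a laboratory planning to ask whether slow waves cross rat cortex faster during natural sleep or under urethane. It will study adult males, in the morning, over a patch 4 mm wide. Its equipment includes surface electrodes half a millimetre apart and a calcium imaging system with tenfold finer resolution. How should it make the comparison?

Here the number is speed inferred from arrival times, and the bystander, like evolutionary rate or growth rate, is how much the wavefront twists. The more tortuous state might be wrongly declared faster, though we cannot say beforehand which that is.

In anaesthetised mice, sparse sampling makes complex waves look swift and straight, probably by averaging conflicting timing gradients. Two conditions can swap places on the same grid, and their apparent straightness gives no warning.

To learn whether rats are affected, the laboratory should image both states finely, coarsen the recordings stepwise to half a millimetre, and identify waves again at every step. It should name a faster state only if that lead endures toward the finest spacing.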